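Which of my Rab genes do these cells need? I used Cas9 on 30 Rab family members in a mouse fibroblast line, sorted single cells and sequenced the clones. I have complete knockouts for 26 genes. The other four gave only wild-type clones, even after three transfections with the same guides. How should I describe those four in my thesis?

Most people would pick more clones, then write "probably essential". But a poor guide or inaccessible locus fails every time. If a fraction p of genes is essential and always fails, and dispensable genes fail at rate f, a failure means essentiality with probability p/[p + (1 − p)f]. Redundancy keeps p low: assuming p = 0.05 and f = 0.10 gives only about a third. Estimate f using known dispensable genes. Report your four as undetermined until verified inactivation, such as conditional excision, shows whether the cells stop dividing.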